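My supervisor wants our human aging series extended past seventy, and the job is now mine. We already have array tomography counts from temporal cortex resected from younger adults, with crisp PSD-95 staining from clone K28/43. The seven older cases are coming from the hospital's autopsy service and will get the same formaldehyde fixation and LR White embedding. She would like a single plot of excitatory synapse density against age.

Every older case is postmortem, and that changes my antibody choice. Specific K28/43 labeling nearly disappears in embedded autopsy cortex even though PSD-95 remains. Simply adding the new points would draw a false collapse in old age.

So I first need to audition its siblings on several of the older brains. K28/77 leads, followed by K28/74 and K28/37. Each gets a dilution series on 70 nm ribbons, with synapsin and an independent PSD-95 antibody as references. I'll exclude lipofuscin and check that puncta persist over two sections, face presynaptic label, and spare nuclei and inhibitory contacts. The winner must detect many confirmed synapses per cubic micrometer while leaving few of its puncta unaccounted for.

All three also label surgical tissue, so I'll cut fresh ribbons from the younger cases and recount everyone with one clone. Any decline must then hold with a second.

Even so, the plot must show tissue source. The autopsy evidence is only qualitative, offers no correction factor, and doesn't establish that these clones recover surgical densities. Age and source remain confounded.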